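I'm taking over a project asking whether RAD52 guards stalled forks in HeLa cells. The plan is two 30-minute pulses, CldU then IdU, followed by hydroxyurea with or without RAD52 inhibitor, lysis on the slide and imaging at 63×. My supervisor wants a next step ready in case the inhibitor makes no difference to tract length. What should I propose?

Every stretch I'm measuring is labelled twice over. Redundancy hides damage, because whichever copy remains goes on reporting that all is well. If MRE11 ate one nascent strand of a reversed fork, the other would still stain from end to end. RAD52-inhibited fibroblasts seem to behave this way. I don't know that HeLa cells do, but I could abandon a real phenotype, and scoring more fibres wouldn't save it.

I'll propose S1 nuclease before spreading, since removing the single strand should reveal degradation that full-length tracts conceal. That means permeabilising attached cells for 5–10 minutes in 0.5% Triton X-100 buffer, washing, and digesting at 20 U/mL for half an hour at 37°C, beside buffer-only dishes. Vehicle controls get identical handling. I'll look for inhibitor-dependent shortening that appears only after digestion and disappears when 50 µM mirin accompanies the hydroxyurea.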